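Molecules often owe part of their performance to whatever surrounds them or holds them in shape, and look weaker without it. Some proteins, for instance, are tethered to membranes by a helix at the tail. Deleting that helix for a yeast binding test can erase true partnerships, possibly because it forms part of the interface or positions the proteins.

A floppy-looking fragment with two binding motifs can suffer similarly when purified in denaturant. Its weaker motif engages poorly afterwards, perhaps because local structure never returns, although the stronger one still binds. In each case, something judged expendable turns out to matter.

**Exercise**

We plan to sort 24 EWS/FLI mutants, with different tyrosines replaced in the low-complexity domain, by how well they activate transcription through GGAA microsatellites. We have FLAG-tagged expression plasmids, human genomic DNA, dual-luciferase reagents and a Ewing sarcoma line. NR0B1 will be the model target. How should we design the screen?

**Solution**

Choosing a reporter means deciding how much of the natural target to discard, and discarded material may have been helping. Cloning only the repeat is comparable to removing the tether. Wild type would still respond, concealing the loss as the stronger motif does, while working mutants might score as dead. Unlike those cases, it is the DNA that needs restoring.

An EWS mutant can barely activate the isolated repeat yet equal wild type on the native promoter. Compensation by nearby factors is possible but unproven, and the evidence is narrow.

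Clone about 1.6 kb of NR0B1 promoter, with repeat and start site, into a promoterless firefly vector. Separately, place the same repeat allele before a basal promoter. Test every mutant on both at comparable protein levels, with wild type, empty vector and an EWS-domain deletion. Never assign inactivity from the repeat alone. Finally, check each class by depletion, rescue and RNA sequencing, since full promoter activity can accompany partial endogenous rescue.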